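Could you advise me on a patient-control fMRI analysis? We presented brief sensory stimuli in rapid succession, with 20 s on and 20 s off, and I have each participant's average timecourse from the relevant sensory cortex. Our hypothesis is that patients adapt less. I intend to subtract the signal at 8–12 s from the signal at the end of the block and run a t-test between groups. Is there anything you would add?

Yes, the most useful addition is the signal after stimulation ends. Each stimulus trails an undershoot, and these pile up and pull down the late response. If your patients simply undershoot less, your test could suggest reduced adaptation where none exists.

1. Use percent change from the 4 s preceding onset, provided the signal has settled there.
2. Move your early window to 4–6 s, because undershoot may already affect 8–12 s. Take 12–20 s as sustained and 26–30 s as offset, verifying all three on the pooled curve.
3. Test for group differences in each window and in your subtraction score.
4. If offsets might differ, match patients to controls on offset and retest the sustained response. Back this up by regressing sustained amplitude on group, early amplitude and offset.

I would argue for altered adaptation only if the gap holds where confidence intervals show similar early responses and offsets. Losing the gap wouldn't disprove your hypothesis, since matching can discard real effects too. The evidence here is modest, and undershoot differences don't always bring plateau differences, so see what your matched comparison shows.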